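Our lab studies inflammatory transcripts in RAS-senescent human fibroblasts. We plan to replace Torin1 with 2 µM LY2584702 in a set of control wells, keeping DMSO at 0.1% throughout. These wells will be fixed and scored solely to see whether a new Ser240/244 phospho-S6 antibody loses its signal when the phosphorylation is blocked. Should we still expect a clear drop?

Solvent effects needn't trouble you, since every well gets the same DMSO. You are, however, swapping one intervention for another and expecting a similar result. That can mislead when agreement on a marker is taken to promise agreement on some further outcome.

Your cells offer a good example. LY2584702 suppresses phospho-S6 but reduces IL1A and IL1B far less than mTOR inhibition would suggest, while depleting either S6 kinase reduces cytokines with phospho-S6 nearly intact. The mismatch is unexplained, and it makes borrowed cytokine forecasts too optimistic.

But your wells are scored only for the phosphorylation itself, which this drug does block. The transcripts may well stay high without affecting whether the antibody passes. Make the swap, stain treated and vehicle wells together, and image at the same exposure. A specific antibody should show a clear loss of signal.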